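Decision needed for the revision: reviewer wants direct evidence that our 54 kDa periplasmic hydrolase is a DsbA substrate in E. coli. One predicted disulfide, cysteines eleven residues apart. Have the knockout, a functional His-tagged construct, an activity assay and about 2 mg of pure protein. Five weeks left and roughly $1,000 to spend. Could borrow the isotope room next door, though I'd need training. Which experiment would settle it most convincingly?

I would compare its in vivo redox state in the parent, knockout and complemented knockout. This should take two to three weeks and a few hundred dollars, without isotopes.

Grow each strain from a thin inoculum in cystine-free minimal medium, both shaken and in completely filled, sealed screw-cap tubes, since aeration lets some substrates oxidize without DsbA. Quench with 10% TCA immediately on opening, alkylate in SDS with 2 to 5 mM PEG-maleimide (5 kDa), and blot for His. AMS would barely shift a 54 kDa protein. Use reduced and oxidized pure protein as standards, removing reductant before labeling.

A shift in the knockout that complementation reverses is the standard evidence, supported by activity normalized to protein level. If it appears only in filled tubes, report dependence under oxygen limitation. If the reduced protein disappears, try brief induction at 25 °C.

If "direct" means physical reaction, also show that purified, oxidized DsbA rapidly oxidizes your reduced hydrolase. Reserve pulse chase for finding it fully oxidized in the knockout under both conditions.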